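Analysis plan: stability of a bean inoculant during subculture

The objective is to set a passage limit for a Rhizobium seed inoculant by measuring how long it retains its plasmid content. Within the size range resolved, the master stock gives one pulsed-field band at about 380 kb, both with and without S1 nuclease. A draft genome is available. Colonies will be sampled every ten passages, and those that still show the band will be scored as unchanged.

Retention will be scored per replicon, because the band may represent more than one plasmid. A second molecule near 380 kb, if circular, could remain in the untreated well and co-migrate after S1. Its loss would leave a band in both lanes, and we would set too generous a passage limit.

To establish the baseline, we will investigate all unplaced contigs, prioritizing those with replication genes, and verify candidate circles by outward PCR and junction sequencing. The central test will be a Southern blot of equally loaded untreated and S1 lanes, wells included, using replicon-specific probes checked for cross-hybridization. A probe that shifts from well to band, alongside another marking both bands, will establish two plasmids at this size.

Signal in both bands will not count as evidence sufficient for linearity, since rhizobial circles can migrate without S1. Each plasmid will be cut once, far from any putative ends. One full-length fragment will indicate a circle, and two shorter fragments a linear molecule.

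Once the assembly and gel are reconciled, a colony will be scored as unchanged only if it retains every validated replicon.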